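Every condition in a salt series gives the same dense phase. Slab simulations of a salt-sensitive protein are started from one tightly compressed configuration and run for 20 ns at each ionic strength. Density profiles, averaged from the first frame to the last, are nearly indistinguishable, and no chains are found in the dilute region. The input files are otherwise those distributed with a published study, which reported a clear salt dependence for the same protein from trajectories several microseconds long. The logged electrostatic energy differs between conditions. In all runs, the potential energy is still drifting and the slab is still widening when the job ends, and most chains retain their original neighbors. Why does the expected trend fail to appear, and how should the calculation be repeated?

The runs are far too short to have equilibrated, so every profile mostly reflects the shared compressed starting configuration. The drifting energy, widening slab and unchanged neighbors all show this, and 20 ns is at least a hundred times shorter than the published trajectories. Averaging from the first frame adds further bias. The differing electrostatic energies indicate that the salt setting is being applied, but the chains have had no time to respond.

Repeat the calculation for at least the published duration, with about 5 µs per condition as a starting budget. The existing runs can be continued from their checkpoints. Run the lowest and highest ionic strengths first, since they give the quickest test of the trend, then fill in the series. Saving every 0.5 to 1 ns is sufficient, and three independent runs per condition will give useful error bars.

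Discard everything before the energy, slab width and central density level off, which may take a microsecond or more. Confirm that chains change neighbors and repeatedly leave and rejoin the slab. Center the slab in each frame before averaging, because drift smears the profile, and check that successive blocks give consistent densities. For one condition, also start from a looser configuration: agreement is good evidence that the initial state has been forgotten.

Compare both coexisting concentrations, as the dilute phase often responds much more strongly to salt, although it converges more slowly. If it remains nearly empty, report an upper bound, extend the sampling, or repeat the series at a somewhat higher temperature. If converged runs still miss the published trend, compare the temperature, chain number, box dimensions, charge assignments and screening lengths with those stated in the paper.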